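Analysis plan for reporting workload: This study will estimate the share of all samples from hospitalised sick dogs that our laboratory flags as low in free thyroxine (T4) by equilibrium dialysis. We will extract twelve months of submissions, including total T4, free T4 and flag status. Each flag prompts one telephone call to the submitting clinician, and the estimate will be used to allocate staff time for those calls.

Use the pooled proportion, dividing flagged samples by all sick-dog samples tested for free T4. Separating out low total T4 matters when diagnosing hypothyroidism, because sick dogs in that subgroup can have low free T4 without the disease. Diagnostic users should check their laboratory's rate, as these vary, and retest after recovery. Here, however, the target is the whole caseload, and every flag generates a call whatever the dog's thyroid status. We will therefore allocate time by multiplying the pooled proportion by expected submissions and average call length.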